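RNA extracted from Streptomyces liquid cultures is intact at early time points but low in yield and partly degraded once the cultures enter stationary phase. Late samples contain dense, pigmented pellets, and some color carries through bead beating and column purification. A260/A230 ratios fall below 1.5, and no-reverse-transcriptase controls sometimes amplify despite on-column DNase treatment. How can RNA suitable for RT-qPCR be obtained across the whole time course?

Dense pellets probably lyse too slowly, letting RNases act, while pigment and DNA overload the column. Treat every time point as follows.

1. Disperse growth with springs or baffled flasks.
2. Stabilize samples immediately in two volumes of RNAprotect, pellet and freeze.
3. Halve the biomass, grind under liquid nitrogen and thaw directly into TRIzol.
4. Extract twice with chloroform before the column, then add extra washes and a dry spin. If color persists, precipitate with 2.5 M LiCl.
5. Digest with DNase in solution and repurify.

Trial this on your latest sample first. Aim for sharp rRNA bands, A260/A230 above 1.8 and no-RT controls negative or at least five cycles later. Check inhibition with a cDNA dilution series, and validate several reference genes, since hrdB can decline in stationary phase.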